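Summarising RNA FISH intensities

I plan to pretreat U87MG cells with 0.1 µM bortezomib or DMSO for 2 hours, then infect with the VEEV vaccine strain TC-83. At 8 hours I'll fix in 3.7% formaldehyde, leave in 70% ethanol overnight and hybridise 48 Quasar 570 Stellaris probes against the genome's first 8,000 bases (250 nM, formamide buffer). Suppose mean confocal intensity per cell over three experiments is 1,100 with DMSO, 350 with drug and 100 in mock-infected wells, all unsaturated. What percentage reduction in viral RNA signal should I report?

Let's first separate signal from background. Mock cells read 100 without any virus, so we subtract that from both groups, leaving 1,000 with DMSO and 250 with bortezomib.

Now suppose that comparison misled us even though the mock looked fine. The mock accounts for autofluorescence and binding to ordinary host RNA, but it can't show binding to something that appears only on infection, such as an induced host transcript. How likely is that to matter? We have 48 different short probes hybridising in formamide, and strong signal depends on many binding the same RNA. A host transcript might catch one or two, while the abundant viral genome can bind most of the set. Even if infection doubled the background in both groups, we would get 900 against 150, or an 83% reduction, and the interpretation would hold. Nothing suggests that a second, related virus is present, either.

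Could we be counting the wrong viral RNA? The first 8,000 bases are mostly the nonstructural region, so the signal is chiefly genomic RNA. The last few probes may also bind the subgenomic message, but that is still TC-83 RNA and fits the quantity we are reporting. With unsaturated images, detector clipping isn't compressing the difference.

We should report a 75% reduction in background-subtracted viral RNA FISH signal per cell at 8 hours, calculated as 1 − (350 − 100)/(1,100 − 100). The uncorrected figure of 68% understates the effect because it includes background.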